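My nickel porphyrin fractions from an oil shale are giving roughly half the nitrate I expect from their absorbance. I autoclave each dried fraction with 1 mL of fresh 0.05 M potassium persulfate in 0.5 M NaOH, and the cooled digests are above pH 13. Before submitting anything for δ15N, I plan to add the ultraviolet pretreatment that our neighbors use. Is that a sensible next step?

Low nitrate readings arise when some pigment nitrogen escapes oxidation. With weakly basic persulfate, the recipe is the first suspect, since a strongly alkaline one converts pure vanadyl octaethylporphine almost completely without UV. Your reagent already contains 0.5 M NaOH and stays strongly basic, so hydroxide is not running out.

Go ahead with irradiation, the normal precaution for natural extracts. Expose the fractions for six hours in minimal dichloromethane, dry completely, and digest as before, treating blanks identically. Before submitting them, check that blank-corrected nitrate approaches four moles per mole of pigment.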